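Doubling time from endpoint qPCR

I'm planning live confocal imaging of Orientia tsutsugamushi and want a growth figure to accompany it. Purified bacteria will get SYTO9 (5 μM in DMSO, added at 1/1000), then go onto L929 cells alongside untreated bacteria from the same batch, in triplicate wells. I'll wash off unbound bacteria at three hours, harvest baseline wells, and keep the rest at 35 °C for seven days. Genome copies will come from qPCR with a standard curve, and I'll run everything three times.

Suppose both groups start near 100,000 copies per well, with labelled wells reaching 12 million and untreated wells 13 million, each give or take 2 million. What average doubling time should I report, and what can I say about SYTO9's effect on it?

I picture a bacterium taking up SYTO9, at 5 nM final as written, then entering an L929 cell and settling in before it divides. The dye binds nucleic acids reversibly, so washing and successive divisions reduce its load. Any harm should come early, and its descendants will spend most of the week barely labelled. Could that hide an initial injury? Equal baselines suggest similar attachment, although qPCR also counts dead bacteria. Still, killing half the inoculum or delaying it by a day would roughly halve the final yield, and I see a ratio of about 0.92. Only a modest setback, such as several hours, fits comfortably within the scatter.

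The descendants might also run short of host cells, allowing a slower group to catch up. That would require both to reach a ceiling before harvest. Roughly a hundredfold growth in a week is reasonable for this slow organism, so I have no particular reason to suspect a long plateau, though my average will include any lag or late slowing.

The increases are 120-fold and 130-fold, or 6.9 and 7.0 doublings. Over the 165 hours from baseline, these give 23.9 and 23.5 hours, each uncertain by roughly an hour from the endpoint scatter.

I'll report an average doubling time of about 24 hours for both groups, with no detectable effect of this SYTO9 labelling on net seven-day growth. I'll describe it as a whole-week average after a single labelling, measured without confocal illumination.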